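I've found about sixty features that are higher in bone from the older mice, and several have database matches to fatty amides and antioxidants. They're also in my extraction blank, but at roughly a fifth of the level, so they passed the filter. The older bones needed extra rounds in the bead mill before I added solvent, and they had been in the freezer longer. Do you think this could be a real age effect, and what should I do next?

It could be, but my best bet is contamination from the milling tubes, if you added solvent to the plastic you milled in. Beads scratch even reinforced tubes, and solvent then extracts additives. Fatty amides such as oleamide and erucamide are slip agents in plastics, and antioxidants of the Irganox and Irgafos type are common stabilisers. Your older bones had more milling, and hard bone may abrade plastic in a way a blank doesn't, so passing the filter doesn't clear them.

Storage is the next suspect, through leaching or lipid oxidation. Biology comes third, although some fatty amides are endogenous and marrow fat rises with age.

I'd work through it in this order:

- Check the antioxidant matches, since synthetic ones point to plastic. Plot the features against milling rounds and freezer time within each age group.
- Split one young bone pool between your short and long milling schedules, in triplicate. If extra milling recreates the old profile, processing can explain your result.
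- Alongside, mill beads alone and clean hydroxyapatite or baked sand on both schedules, and include unmilled controls. Features that climb without bone come from the prep.
- Re-extract spare bone from both ages after identical cryogenic grinding in steel, using glass for the solvent steps and a randomised order. If you must mill in plastic, move the dry powder to a clean tube before adding solvent and normalise to the mass transferred. Debris may follow it, so check with transferred sand blanks.

Confirm any survivors with standards, retention time and MS/MS, then test them in bones matched for storage time. Until then, don't report these as age markers, because statistical adjustment can't separate age from handling that tracks it completely.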